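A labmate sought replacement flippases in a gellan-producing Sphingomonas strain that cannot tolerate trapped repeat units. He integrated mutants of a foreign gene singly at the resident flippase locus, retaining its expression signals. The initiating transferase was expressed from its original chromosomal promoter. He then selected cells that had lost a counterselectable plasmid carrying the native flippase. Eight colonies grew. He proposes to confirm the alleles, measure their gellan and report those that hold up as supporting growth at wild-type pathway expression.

His plan is sound. The reason to doubt such a claim would be a selection that changed the demand on the flippase. When pathway entry is driven by an inducible promoter, weak variants can survive there and then fail under native control. Nearly normal output with the native flippase does not remove that risk.

Here, the initiating transferase stayed under its original promoter, and each variant was present at the normal locus and dosage. The selection therefore took place under the conditions he wants to describe. He can proceed with routine confirmation.

1. Check all eight isolates for gellan and discard any that make none. A mutation that stops pathway entry can allow survival without a working flippase.
2. Sequence the remaining alleles and rebuild each in a fresh copy of the starting strain while the covering plasmid is present. This separates the allele from any suppressors in the original colony.
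3. Repeat the plasmid counterselection using serial dilutions. Include the native flippase and the unmutated foreign gene at the same locus as controls, and compare colony numbers and sizes.
4. Verify by PCR that the plasmid is gone and that the native flippase gene has not been retained elsewhere. Confirm that the rebuilt strains still make gellan.
5. Measure gellan per cell mass beside the wild type, and record growth and cell shape. A variant can keep cells alive while making little polymer, so any with low yields should be described as partially functional.

He can then report each confirmed allele as supporting growth at native pathway expression, with its yield stated alongside. There is no reason to discount his confirmed total for losses on transfer or to construct an additional background. Such a strain would have the same regulation of pathway entry as the one he has already used.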